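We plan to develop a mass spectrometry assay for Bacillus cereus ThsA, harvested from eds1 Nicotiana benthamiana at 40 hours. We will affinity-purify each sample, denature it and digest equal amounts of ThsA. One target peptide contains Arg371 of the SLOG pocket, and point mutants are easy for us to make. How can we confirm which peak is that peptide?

Best answer: Most people would fear that uneven expression could make a peak vanish, but you are digesting matched amounts.

The natural approach is to substitute the residue, which raises the question of unintended effects on the protein. A mutation that inactivates the yeast pump Drs2p, for instance, also makes it scarce, for reasons still unproven. ThsA's pocket domain probably curbs the NADase as well as receiving its signal, and R371A depletes leaf NAD+ and later kills the tissue. That would spoil it as an activity control.

Your mutant may well be autoactive, but you harvest days before visible death, and a peptide's mass does not depend on how active its parent enzyme was. Make R371A and process it beside wild type. The correct peak should disappear from the mutant digest while peptides from elsewhere in ThsA remain.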